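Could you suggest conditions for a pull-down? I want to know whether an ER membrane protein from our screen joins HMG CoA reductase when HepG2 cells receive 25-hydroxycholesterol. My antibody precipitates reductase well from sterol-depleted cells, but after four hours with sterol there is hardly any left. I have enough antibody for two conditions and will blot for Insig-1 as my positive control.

Compare vehicle with 1 µg/ml 25-hydroxycholesterol for just 45 minutes, keeping both free of proteasome inhibitor. Use more cells if reductase is faint, and divide each background-subtracted candidate band by precipitated reductase.

Rescuing the bait with MG-132 is tempting, but it can increase bound Insig-1 while reducing bound UBIAD1, another real partner. Your control could improve as your candidate fades. Evidence for this is thin, and your protein may behave differently. If you ever get a negative with inhibitor, repeat with and without it side by side before believing it.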